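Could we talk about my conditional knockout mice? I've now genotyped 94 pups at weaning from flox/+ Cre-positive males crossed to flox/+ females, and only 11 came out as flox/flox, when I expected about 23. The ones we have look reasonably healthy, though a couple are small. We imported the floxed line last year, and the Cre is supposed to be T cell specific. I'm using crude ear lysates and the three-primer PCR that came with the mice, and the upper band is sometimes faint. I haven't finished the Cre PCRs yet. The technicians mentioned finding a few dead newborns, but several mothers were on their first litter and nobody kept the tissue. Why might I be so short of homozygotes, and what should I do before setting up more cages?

My best bet is that some homozygotes are dying before weaning because the floxed allele is partly defective even without Cre. The shortfall is unlikely to be chance (p is about 0.003), and the small survivors fit, although first-litter deaths tell you little. Ask the originating lab whether a neo or gene-trap cassette remains, and whether they get normal numbers of homozygotes.

Finish the Cre PCRs first, because losing every Cre-positive homozygote would also give about this number. With hemizygous fathers, roughly half of your 11 should carry Cre. An even split points to the allele or a linked mutation, while few or no carriers suggests harmful deletion, probably outside T cells.

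Miscalling is the third possibility. If the faint upper band is the floxed product, dropout would mostly turn heterozygotes into apparent wild types, although a little wild-type contamination could make homozygotes look heterozygous. Your other 83 pups should split about 55 heterozygous to 28 wild type. Retype the parents, the 11 and the apparent heterozygotes using purified DNA, separate reactions for each allele and known controls. Include a deletion-specific PCR, since germline recombination can make a flox/null mouse look flox/flox. A deleted band in a Cre-negative pup would reveal that.

Hold off expanding until those results are back. Meanwhile, have the technicians count pups at birth and freeze any dead ones for genotyping, and weigh the survivors against same-sex littermates. If the loss remains unexplained, genotyping at E18.5 will separate embryonic from postnatal death.

If an FRT-flanked cassette remains, remove it with a Flp deleter. A linked mutation may separate with backcrossing, while lethal off-target deletion calls for another T cell driver. For germline deletion, try passing Cre through the mother. If the homozygotes prove sound and fertile, crossing flox/flox to flox/+ Cre-positive mice will double your expected conditional knockouts to one in four. Keep Cre-negative flox/flox littermates as controls so that effects of the allele itself don't mislead you.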